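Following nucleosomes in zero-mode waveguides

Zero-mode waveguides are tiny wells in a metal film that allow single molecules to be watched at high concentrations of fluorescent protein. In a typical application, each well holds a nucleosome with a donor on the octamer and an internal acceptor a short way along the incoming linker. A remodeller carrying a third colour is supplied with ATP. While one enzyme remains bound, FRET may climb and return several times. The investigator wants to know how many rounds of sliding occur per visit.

Counting the climbs can overestimate productive sliding, even when the enzyme is visibly present. The acceptor is being pulled into tightly wrapped DNA, where it may impede movement until the DNA slips back. In addition, binding without ATP can generate around half the FRET increase, with resets about as often. The waveguide removes neither effect.

Begin by testing the substrate outside the instrument. Prepare the exact entry-labelled nucleosome together with unlabelled and exit-labelled versions having the same linkers. Remodel them under identical conditions, separate them on a native gel and detect all three with a DNA stain. Compare product positions and calculate:

Fraction shifted = product intensity / total nucleosome intensity.

A lower fraction for the entry-labelled version indicates that the reporter hinders the reaction.

Next, record four conditions in the wells: nucleosomes alone, enzyme without nucleotide, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Exclude blinking and bleaching, and compare peak heights and reset frequencies within one octamer labelling class. Credit hydrolysis only with what exceeds the controls.

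Then examine the returns. A gradual climb ending in a sudden drop to the original level, especially when repeated, favours slippage over travel past the donor. If the gel shows impairment, report inward movement with resets that may be dye-induced, and draw no conclusion from them about processivity or bidirectionality. If controls are unavailable, state both the label and binding caveats.

Finally, count productive steps with an exit-side dye. Keep the entry linker long, since a very short one may support only binding-sized changes. It also helps to change the entry dye or its attachment and see whether sliding and resets change together. Merely moving it outward is inconclusive, because obstruction and continued travel both predict a similar, later peak.

The evidence for obstruction is narrow, its steric explanation is unproven, and laboratories differ, so check each system. Where sliding is normal and resets require ATP, true reversal or passage beyond the donor remains reasonable.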